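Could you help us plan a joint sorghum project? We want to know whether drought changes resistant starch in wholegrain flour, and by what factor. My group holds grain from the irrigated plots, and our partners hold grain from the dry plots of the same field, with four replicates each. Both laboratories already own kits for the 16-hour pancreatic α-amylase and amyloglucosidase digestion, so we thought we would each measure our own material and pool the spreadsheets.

Exchange grain first, or drought could be confounded with α-amylase lot. Wheat wholemeal can read twice as high on changing that lot alone, although kit controls and purified starch hardly budge. For sorghum this is unknown, so build in a check.

Mill everything alike and assay both treatments in one laboratory with one recorded lot. Repeat with another lot, keeping other reagents identical, because flours can shift unevenly and alter even a side-by-side ratio. Calculate dry-plot over irrigated values for each lot. If these conflict, present both and limit your claim to their common ground.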